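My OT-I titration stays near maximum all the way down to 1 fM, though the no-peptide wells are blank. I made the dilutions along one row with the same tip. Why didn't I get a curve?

The reused tip almost certainly carried peptide down the row. Peptide from the concentrated wells clings to the plastic and leaches into later ones, so they contain far more than their labels say. OT-I cells respond to low picomolar concentrations, so very little carryover keeps them at maximum. A true 1 fM is only about 120,000 molecules in 200 µL, around one per cell in a typical well, which couldn't plausibly saturate the response. Your blank wells argue against contaminated medium or already activated cells.

For the repeat, I'd do the following:

- Predilute the stock to 100 nM in separate tubes, keeping concentrated peptide away from the assay plate. Discard the old dilutions.
- Use a fresh filter tip for every transfer, mixing thoroughly in medium containing serum or BSA to limit adsorption.
- Cover 10 nM to 1 fM final in tenfold steps, then use threefold steps around the midpoint in later runs.
- Add cells without touching the well contents, working from low to high peptide, and put no-peptide wells beside the lowest dose.

Expect an EC50 roughly in the 1 to 100 pM range, depending on presenting cells and readout, with CD69 usually more sensitive than cytokines. To confirm the cause, run one row the old way alongside. It should stay high while the fresh-tip row falls to baseline.

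If both stay high, check the stock units, dilution arithmetic and transfer volumes, then remake the series from a fresh aliquot with a cleaned pipette.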